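A tiny drop of viral tracer in a mouse's cerebellum can look neatly contained and still infect neurons next door, probably by slipping along a bundle of nerve fibres. Their connections then join the cerebellar map. Any marker that can wander before becoming permanent risks misreporting where it started.

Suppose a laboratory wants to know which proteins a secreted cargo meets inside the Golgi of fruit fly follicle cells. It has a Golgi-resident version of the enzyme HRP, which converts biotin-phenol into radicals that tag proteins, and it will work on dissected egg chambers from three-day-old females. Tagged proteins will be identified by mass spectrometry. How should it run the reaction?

The enzyme, like the injection, may be perfectly placed while its output strays. Surplus radicals probably fill nearby targets and move on, so remote proteins would be listed as the cargo's companions.

In this tissue, the customary 500 µM substrate for one minute makes cell-surface HRP label mainly extracellular matrix, even micrometres away. With HRP-tagged cargo passing through the Golgi, some of it already at the surface, just 30 µM can mark mainly the plasma membrane, and a resident enzyme's label might stray too. Controls lacking enzyme or substrate reveal neither error. The laboratory should start near 5 µM with one minute of 1 mM peroxide, stain for both enzyme and biotin, and adjust dose or time until the images agree. Each new compartment or preparation then needs its own titration.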